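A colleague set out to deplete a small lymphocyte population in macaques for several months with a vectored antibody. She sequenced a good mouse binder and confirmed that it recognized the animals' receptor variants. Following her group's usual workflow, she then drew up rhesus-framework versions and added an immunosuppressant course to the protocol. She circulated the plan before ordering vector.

Both additions are premature. They guard against failure rates associated with heavily mutated HIV antibodies, while risking weaker binding and altered lymphocyte behavior. An ungrafted chimera can maintain depletion for most of a year unaided. She should first test the original variable domains on rhesus IgG1-LS, with three miR-142 target sites, delivering 3 × 10^12 genome copies/kg of AAV9 into the muscle of seronegative animals. Little is known across antibodies, so her designs remain useful backups if anti-drug antibodies climb as serum levels collapse and targets recover.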